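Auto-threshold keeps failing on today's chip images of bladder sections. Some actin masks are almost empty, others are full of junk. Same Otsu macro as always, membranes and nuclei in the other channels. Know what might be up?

Most likely today's histograms have changed, through uneven staining or illumination. Bright aggregates or muscle can push Otsu too high, leaving empty masks, while weak signal makes it split background noise into junk.

Compare a failed raw image with an older good one at identical display settings. If the actin is patchy, check it in epifluorescence. Patches in both modes suggest staining, so wash longer and restain with fresh phalloidin. Patches only in TIRF suggest poor coupling or lifted sections, so recouple or use a flatter section. Scattered dense spots can come from co-staining phalloidin with CellMask on chips. If you see them, exclude them and try phalloidin alone on a separate chip. If the raw images look fine, check channel order and bit depth.

To rescue usable images, threshold within a tissue outline from the membrane channel, excluding debris and waveguide edges, after background subtraction. Apply the same method to every image you compare.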